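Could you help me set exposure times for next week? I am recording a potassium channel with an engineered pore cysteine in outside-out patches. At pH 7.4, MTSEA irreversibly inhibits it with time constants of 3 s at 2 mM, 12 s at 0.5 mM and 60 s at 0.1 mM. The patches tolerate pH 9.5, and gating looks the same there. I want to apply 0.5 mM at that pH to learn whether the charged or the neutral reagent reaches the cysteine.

You can plan this with ordinary bimolecular kinetics. That approach fails when modification nears a maximal rate, as it may when bound reagent waits for a slow movement to expose the cysteine. Dilution then slows the reaction much less than proportionally. Your twentyfold dilution slows it twentyfold, so τ against 1/C passes through the origin, and τ = 1/(kC) holds over your range.

1. Calculate the charged fraction as 1/(1 + 10^(pH − pKa)), taking the pKa as about 8.5. It falls from 0.93 to 0.09 at pH 9.5, while the neutral fraction rises about twelvefold.

2. Scale your 12 s time constant accordingly. With unchanged cysteine reactivity, expect about 120 s if the charged form acts and about 1 s if the neutral form does. Extra thiolate at high pH could shorten either value.

3. Prepare the reagent immediately before use and replace it often, because it hydrolyzes quickly in alkaline solution. Measure the final pH and recalculate the fractions if it has shifted.

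4. Begin with subsecond applications to catch a fast reaction, then lengthen them. Allow eight to ten minutes of cumulative exposure, which is four to five of the longer time constants, and continue if there is no plateau.

5. Alternate sweeps with and without reagent to correct for rundown. Read inhibition after washout to exclude reversible block, and put cysteine in the pipette to scavenge reagent that crosses the membrane.

6. Fit the corrected current against cumulative exposure with an exponential, and compare τ with the two predictions.

Marked slowing favors the charged form, provided the reagent was fresh. Acceleration of tenfold or more favors the neutral form. If the result lies between these, examine cysteine ionization and hydrolysis before assigning a species, since a gain in thiolate can offset the loss of charged reagent.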